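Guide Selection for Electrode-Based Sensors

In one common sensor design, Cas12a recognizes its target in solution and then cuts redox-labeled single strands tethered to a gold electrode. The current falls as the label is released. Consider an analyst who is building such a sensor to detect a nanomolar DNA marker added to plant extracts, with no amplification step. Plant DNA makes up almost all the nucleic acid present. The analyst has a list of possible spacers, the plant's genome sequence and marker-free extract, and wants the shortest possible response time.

Choose guides whose seeds are rich in purines and low in GC, and confirm their speed in the presence of the sample's DNA. The seed here means the first eight spacer bases next to the PAM, read on the guide strand.

Begin by calculating each seed's purine, GC and uracil fractions. Give priority to those with roughly five or more purines, and within that group prefer the lowest GC content. Adenine should account for most of the non-GC bases. Pyrimidine-rich seeds are generally slowed most by background, especially when they contain much uracil. Afterward, search the genome for seed matches beside a PAM, and be wary of any in abundant repeats.

The genome search is insufficient alone because lost time is a product of two things: the number of these decoy sites and the length of each visit. Even at equal decoy frequency, one guide may lose little speed while another becomes several times slower. Stable GC-rich partial hybrids, faster target invasion by purine-rich RNA and wobble pairing by uracil are possible explanations, although none is established. All of this precedes reporter cleavage, so it applies whether the reporter produces light or current.

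To confirm the choice, record triplicate time courses for each leading guide, with and without plant DNA at its working concentration. Express the signal as loss of current, and subtract the corresponding no-target control. Find the time at which the corrected signal reaches half its plateau. The slowdown is r = (half-time with background) / (half-time without background). A value near one indicates a robust guide, but the quickest sensor comes from the smallest half-time with background.

Composition serves to rank candidates and cannot predict rates. Its support is limited to AsCas12a, chiefly with nanomolar target in random DNA, so other orthologs, biased genomes and much scarcer targets need their own checks.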